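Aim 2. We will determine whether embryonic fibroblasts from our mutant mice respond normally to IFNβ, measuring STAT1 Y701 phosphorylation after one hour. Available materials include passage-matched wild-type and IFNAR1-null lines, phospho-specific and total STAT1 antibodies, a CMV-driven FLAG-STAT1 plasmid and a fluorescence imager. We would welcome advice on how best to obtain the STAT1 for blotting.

Review. One of your options, the plasmid, would flood the cells with the very protein being measured. A signaling protein in excess can acquire its activation mark without the usual input, and so stop reporting on that input. Overexpressed STAT1 can be phosphorylated on Y701 even in fibroblasts lacking IFNAR1. This varies between labs for unknown reasons, but it could shrink your apparent induction and make a defective mutant look normal.

I recommend blotting endogenous STAT1 from untransfected cells. Run all three genotypes with and without IFNβ, normalize phospho-Y701 to total STAT1, and divide treated by untreated. Wild type should score well above one, and the null near one. If you later need the tag, pilot it first with untreated, receptor-null and empty-vector controls, without assuming that those lanes will be blank.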